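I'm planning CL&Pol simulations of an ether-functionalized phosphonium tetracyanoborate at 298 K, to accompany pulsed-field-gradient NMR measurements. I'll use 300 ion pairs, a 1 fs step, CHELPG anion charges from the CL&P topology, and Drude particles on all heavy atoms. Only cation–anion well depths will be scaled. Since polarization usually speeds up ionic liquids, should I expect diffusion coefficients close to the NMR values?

One of your inputs was fitted for one job and is being handed a harder one. When charges are chosen to reproduce the potential around a molecule, quite different values on its inner atoms can fit almost equally well. Once the neighbours can polarize, those differences probably matter much more, because a wrong local field induces a wrong dipole, which acts back on its surroundings.

Your inner atoms are the boron and the cyano carbons. The explanation is unproven, but the behaviour of this liquid is known. With CHELPG charges and Drudes, the anions gather into clusters, and you should expect both ions to be roughly four to seven times slower than the NMR values. A respectable CL&P run offers no protection, and you could end up reporting the clusters as real nanostructure.

Replace those charges with atomic dipole moment corrected Hirshfeld (ADCH) values, which divide up the electron density directly and bring density and diffusion into line with measurement. Run the analysis on the optimized anion, average the four carbons and the four nitrogens, and make the total exactly −1, without charge scaling. Then regenerate the Drude topology.

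Keep your Lennard-Jones scaling as planned, because the agreement depends on it, and confirm it in the generated pair coefficients. Before production, check that close contacts in the anion–anion radial distribution function haven't grown relative to CL&P.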